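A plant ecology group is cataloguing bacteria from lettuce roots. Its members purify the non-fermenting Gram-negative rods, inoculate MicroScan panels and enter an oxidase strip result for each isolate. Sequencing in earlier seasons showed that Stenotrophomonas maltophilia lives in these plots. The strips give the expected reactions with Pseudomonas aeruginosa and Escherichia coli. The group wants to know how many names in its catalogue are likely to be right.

Begin with how a name is produced. The software combines the well reactions, W, with the oxidase entry, O, and looks up the resulting biotype. Thus name = f(W, O), and changing O can change the name even when W is flawless.

Next, O depends on both organism and product. Strong positives and clear negatives read alike across products, so the usual controls pass. S. maltophilia can read positive with one product and negative with another.

Let s be this species' share of the collection, p the fraction of its isolates given a product-dependent positive, and m the fraction of those consequently misnamed. An error requires all three events, so:

Accuracy lost = s × p × m.

If, for illustration, s is one fifth and p × m is one quarter, the loss is five percentage points. Repeating the same strip leaves its bias in place. Reducing p requires a different product, which leads to these steps.

1. Obtain another manufacturer's test. Run both on the controls and ideally at least ten confirmed S. maltophilia from outside the catalogue, since one strain could easily miss the effect. Use the same overnight blood agar cultures and each product's stated timing.
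2. Choose in advance the product that reads this species negative while detecting positive controls. Save a discordant isolate for checking future lots.
3. If the original strips give unexpected positives, confirm all their positives with the chosen product. Record both readings and retain shared positives, as some strains are truly positive. Never set O from an expected name.
4. Recalculate with the new O and the original W. Recovering S. maltophilia at 85% probability or more points to the oxidase entry.
5. Report products, lots and results before and after, separating oxidase errors from panel errors wherever reference names exist.

The evidence is slight, the cause is unsettled and the effect has not been reported for other species. Estimate p and m from your own paired readings and recalculations.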